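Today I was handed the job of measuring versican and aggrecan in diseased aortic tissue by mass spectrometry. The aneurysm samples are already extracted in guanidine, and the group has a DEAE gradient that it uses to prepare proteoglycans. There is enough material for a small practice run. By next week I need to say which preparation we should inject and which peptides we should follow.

My instinct is to take the high-salt peak, but what does it actually select? It selects glycosaminoglycan chains. This tissue is proteolysed, and G1 fragments cut free of those chains will come off earlier. With proteoglycans gaining only around threefold overall, I should expect G1 to end up weaker than before I started. G3 may improve, so a flat protein total would tell me very little.

I will therefore propose unfractionated extract for total extractable G1, and the late peak for chain-bearing forms, with G1 and G3 reported apart. I cannot call G3 intact protein, because C-terminal fragments carry it too.

The evidence is slim, especially for the G3 gain, so my practice run must check it. I will reserve dialysed input, keep every fraction, deglycosylate and trypsinise identically, and load equal amounts. Then I will sum intensities per 50 residues and plot log2(late/input) against the domains, donor by donor.

If G1 dips, I will blot before blaming the column. Versikine eluting early, with large versican and biglycan late, would mean the separation worked.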